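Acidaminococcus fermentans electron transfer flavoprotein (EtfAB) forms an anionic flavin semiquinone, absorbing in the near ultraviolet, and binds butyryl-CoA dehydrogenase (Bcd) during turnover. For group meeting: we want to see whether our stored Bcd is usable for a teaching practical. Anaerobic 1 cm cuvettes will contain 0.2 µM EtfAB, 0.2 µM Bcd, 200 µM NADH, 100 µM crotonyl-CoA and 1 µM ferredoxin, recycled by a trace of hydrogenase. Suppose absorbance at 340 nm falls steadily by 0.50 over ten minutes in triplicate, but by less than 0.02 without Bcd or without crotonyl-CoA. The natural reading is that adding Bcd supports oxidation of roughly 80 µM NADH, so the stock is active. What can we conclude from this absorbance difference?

The estimate rests on assigning the absorbance change to NADH. With an extinction coefficient of 6.22 per millimolar per centimetre, a fall of 0.50 corresponds to about 80 µM. The starting NADH would give an absorbance near 1.24, which is measurable, and only 40% would be consumed.

The first concern is that the anionic semiquinone also absorbs in this region, and Bcd binding might change how much accumulates. However, the two proteins supply only around a micromolar of flavin at most. Even a generous change of 15 per millimolar per centimetre would contribute about 0.015. Ferredoxin at 1 µM could add a change of roughly 0.01 to 0.02. These are small against 0.50, and neither pool could sustain such a fall for ten minutes. The main absorbance of crotonyl-CoA lies well below 340 nm.

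Next is whether the mixture can support that much oxidation. Bifurcation uses two NADH per crotonyl-CoA, so it would need about 40 µM of the 100 µM supplied. Ferredoxin would have to turn over many times, which the hydrogenase provides for, and the steady slope argues against an acceptor running out. Each Bcd would account for about 400 NADH, far beyond a single reduction of the added protein.

Could something else be consuming NADH? Residual oxygen reacting with EtfAB, or instrument drift, should also appear without Bcd. An oxidase contaminating the Bcd stock should appear without crotonyl-CoA. Both controls stay below 0.02, limiting those backgrounds to about 3 µM, or 4% of the signal. The trace would not by itself establish how tightly the reaction is coupled to ferredoxin reduction, or what fraction of the stored protein remains active, but a teaching practical using this assay depends on neither.

If the results come out as described, the natural reading holds. Adding Bcd supports crotonyl-CoA-dependent oxidation of roughly 80 µM NADH, at about 8 µM per minute, and the stock is active enough to use in the practical as planned.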